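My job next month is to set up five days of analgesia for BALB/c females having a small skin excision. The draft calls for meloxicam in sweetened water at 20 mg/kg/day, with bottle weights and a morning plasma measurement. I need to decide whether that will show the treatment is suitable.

Morning plasma could falsely reassure me. In C57BL/6J mice, this dose dips below the estimated therapeutic range toward evening, and five days brings gut inflammation and sometimes serious illness, especially in females. I don't know that BALB/c mice respond alike, but I can't presume they're spared.

Carprofen holds steadier, though I'll have to see for myself whether it controls this pain. I need daily weights, plasma at both ends of the light period after day one, pain scores and gut sections. I'll rewrite the draft around validating carprofen.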